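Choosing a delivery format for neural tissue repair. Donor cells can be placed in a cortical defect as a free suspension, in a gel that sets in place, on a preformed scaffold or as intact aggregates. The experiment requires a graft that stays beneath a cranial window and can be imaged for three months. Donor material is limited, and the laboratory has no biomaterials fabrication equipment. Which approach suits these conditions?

Intact aggregates suit these conditions best. They stay where placed, avoid dissociation losses and need no fabrication equipment.

Use small tissue pieces, or form aggregates about 300 to 500 µm across in low-attachment round-bottom plates. Once bleeding stops, fit them snugly into a defect about 1 mm wide, flush with the surface, and seat the coverslip in gentle contact to limit movement and tissue regrowth. Use fluorescent donors and compatible or immunodeficient hosts, and allow two to three weeks for the window to clear.

If the cells are already dissociated or need even mixing, a gel that sets in place, such as fibrin or Matrigel, is the best alternative. For dense fetal suspensions, start with 1 part Matrigel to 4 parts medium, since richer mixes can leave gaps against the host. This varies between labs, so check setting and fill in a pilot. A drop of gel also secures loose aggregates. Free suspensions wash out, while preformed scaffolds waste cells during seeding and can obstruct imaging.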